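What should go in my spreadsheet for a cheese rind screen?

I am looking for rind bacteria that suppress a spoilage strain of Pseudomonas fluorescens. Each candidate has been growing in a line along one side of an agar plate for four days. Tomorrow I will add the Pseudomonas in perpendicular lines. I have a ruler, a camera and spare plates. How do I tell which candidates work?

Most people would measure from the candidate to the first growth. However, an indicator sometimes grows beside a producer while being inhibited farther away, so 0 mm cannot establish inactivity.

Swab a 0.5 McFarland suspension evenly, since a loop running dry mimics distant inhibition. Streak matching candidate-free plates too. Compare entire streaks with these controls, enter each sparse or empty stretch's start and end, and sum the two kinds separately. Only a complete match counts as negative. How often rind bacteria cause distant inhibition is unknown, so retest any you see with fresh inoculum.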